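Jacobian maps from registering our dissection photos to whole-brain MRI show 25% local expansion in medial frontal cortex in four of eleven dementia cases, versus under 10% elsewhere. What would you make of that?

My best bet is a registration artifact. Both images show the same brain, so atrophy alone shouldn't produce this unless the MRI long predates death. In order, I'd suspect:

- The interhemispheric fissure has changed width. Anterior to the corpus callosum, the hemispheres move freely and probably also slide front to back during cutting, leaving each at a different MRI depth. The warp may stretch cortex to compensate. Register once per hemisphere with its own 3D mask, then blend the transforms smoothly, checking the midline for folding.
- The masks include the wrong tissue. Atrophic brains expose medial surface behind the cut face, while MRI masks can include falx or fluid. Trim both by hand.
- The MRI plane is wrong. An oblique or curved cut changes the cingulate profile, so refit slab position and tilt before warping. Finish by fitting sparse in-plane and through-plane displacements together, allowing well over 3 mm, so depth corrections can replace false stretching.

To distinguish these, view the affine-only overlays and masks for the four cases beside two unaffected ones. Look for displaced hemispheres, stray mask edges and mismatched sulci, respectively. Check the transform direction too, since expansion on the MRI grid usually means the tissue is larger in the photograph.

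Rerun all eleven with the same fix, then with stronger regularization. If the expansion disappears without worsening landmark alignment, it was the registration. If it persists across adjacent slabs, measure cortical thickness directly in both images and compare fixation, handling and scan intervals. Meanwhile, use per-hemisphere affine fits there and avoid interpreting those Jacobians as pathology.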